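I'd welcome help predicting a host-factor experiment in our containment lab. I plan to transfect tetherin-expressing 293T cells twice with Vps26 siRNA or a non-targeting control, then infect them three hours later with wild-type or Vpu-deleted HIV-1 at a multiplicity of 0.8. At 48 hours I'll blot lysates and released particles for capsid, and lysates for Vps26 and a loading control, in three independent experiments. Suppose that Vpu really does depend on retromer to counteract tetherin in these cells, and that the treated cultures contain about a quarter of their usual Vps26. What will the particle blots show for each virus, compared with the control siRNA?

Your release assay relies on cells that admit the virus, make Gag normally and carry enough tetherin to retain particles unless Vpu intervenes. Tetherin-expressing 293T cells are well suited to the last two requirements. They lack CD4, so I take your stated multiplicity to mean the usual pseudotyped stocks, titred on these cells. Otherwise there would be little infection, which your lysate capsid blot would make obvious.

The knockdown approach relies on the target becoming limiting, so the main question is whether a quarter of the usual Vps26 could keep retromer working. That is a fair concern for an enzyme in large excess, and the second Vps26 paralogue could provide some cover. However, Vps26 is a stoichiometric part of a sorting complex, and depletion of this order commonly impairs cargo traffic. The culture average also probably includes some poorly transfected cells alongside many that are more deeply depleted. To hide the dependence completely, the remainder would have to sustain nearly full Vpu activity while new virus continually buds. A partial defect is more likely, and the usual severalfold or greater gap between wild-type and Vpu-deleted release gives you room to see it.

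Three hours might seem too short for depletion, but that interval follows the second transfection. The first has already started the process, and most particle production occurs during the second day after infection, when Vps26 should be low.

Given your premise, expect less particle-associated capsid from wild-type virus after Vps26 siRNA than after control siRNA, moving towards the Vpu-deleted level but probably not reaching it. The Vpu-deleted virus should give a weak band with either siRNA, with little further change. Lysate capsid should be broadly similar, perhaps with some extra mature capsid retained in the wild-type knockdown, so the gap between the viruses will narrow when you express release relative to cellular Gag.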